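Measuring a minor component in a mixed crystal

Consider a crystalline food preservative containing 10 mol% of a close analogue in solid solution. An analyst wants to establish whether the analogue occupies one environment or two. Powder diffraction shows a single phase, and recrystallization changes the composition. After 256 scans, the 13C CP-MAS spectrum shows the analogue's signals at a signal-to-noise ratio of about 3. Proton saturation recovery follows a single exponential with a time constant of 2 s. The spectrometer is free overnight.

The first decision is whether ordinary averaging can supply enough signal in the available time. Cross-polarization draws its magnetization from protons, so their T1 sets the repetition rate. When it runs to hundreds or thousands of seconds, a night yields too few scans for weak peaks. Dry ball-milling with about 1.6 mol% anhydrous copper(II) chloride can then shorten it greatly, although diffraction must confirm that the form survives.

Here the proton T1 is already 2 s, and the analyst should use the powder as it is. A recycle delay of 1.3 × T1 is 2.6 s. Since signal-to-noise grows as the square root of the scan count, increasing the count from 256 to 16,384 should raise the ratio from about 3 to about 24. This takes roughly 12 hours.

The analyst then fits the analogue's signals with one and two components and inspects the residuals. A splitting that recurs at several carbons supports two environments, although a single line cannot exclude environments whose shifts coincide.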